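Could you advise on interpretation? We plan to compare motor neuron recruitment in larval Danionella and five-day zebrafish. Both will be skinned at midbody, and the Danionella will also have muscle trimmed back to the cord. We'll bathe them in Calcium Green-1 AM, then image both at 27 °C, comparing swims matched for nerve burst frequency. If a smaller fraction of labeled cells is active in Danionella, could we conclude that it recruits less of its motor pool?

A reviewer's first thought would be that one species simply swims at a slower rhythm, but your frequency matching answers that.

My concern is that your two groups offer the label different ways in. When anatomy determines which cells get marked, altering it can alter the population being counted. Some cells lose their connection to the source, and others meet it for the first time.

Dye on zebrafish muscle probably travels inward through motor axons. Trimming the Danionella could injure those axons and let interneurons load from the exposed cord. Any interneurons silent during swimming would lower your active fraction, while swim-driven ones might raise it. The net effect is unknown, so a smaller fraction could reflect your surgery as easily as the species.

I would drop the trimming. In zebrafish, there's no need to uncover the nerves: an hour of dye on skinned, undamaged muscle labels most nearby motor neurons and largely spares sensory neurons. Skin both sides of both species, give each 50 µg/mL in Ringer's for the full hour away from light, and wash well.

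Then verify the labeling in Danionella, where I can't promise the same behavior. With a GFP motor neuron reporter, use Rhod-2 AM so that the colors separate, and score overlap in both directions. The zebrafish benchmarks, from slender evidence with that dye, are about 84% of motor neurons labeled and 5% of labeled cells off target. Compare recruitment once you know that both species give you similar samples.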